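Hanging a mouse from an inverted cage lid is meant to reveal weakness by how soon it falls. Impaired mice can nevertheless last as long as healthy ones, probably by staying still, hooking their hind paws and wrapping their tails around the bars.

Pharmacologists meet a related difficulty with drugs that enlist two enzymes to destroy a protein. A version unable to enlist one can match the original, probably because it accumulates better and uses the other. Both measurements register success however it is achieved.

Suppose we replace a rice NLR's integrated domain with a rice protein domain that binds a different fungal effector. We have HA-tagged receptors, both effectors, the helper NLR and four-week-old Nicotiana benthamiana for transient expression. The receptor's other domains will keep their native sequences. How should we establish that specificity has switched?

Here too one means of holding on is removed while others may remain, and an assay indifferent to the means would understate the change. Co-immunoprecipitation, the obvious choice, is the cage lid, and the native domains are the paws and tail. A successful switch could appear incomplete.

With some rice receptors, the original effector still precipitates through those retained regions, although it shows no binding to the purified replacement and elicits nothing. Build a domain-deleted receptor at the outset, and test it, wild type and chimera against both effectors. Check binding to the isolated domain by gel filtration. Declare a switch when, with the helper, the chimera causes cell death with the new effector, but not with the original or with none.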